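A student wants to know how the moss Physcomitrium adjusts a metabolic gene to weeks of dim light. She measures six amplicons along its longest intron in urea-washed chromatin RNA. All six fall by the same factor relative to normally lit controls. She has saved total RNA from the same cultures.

Must initiation have fallen?

No. Retained, slowly degraded lariats add 3'-weighted signal that can flatten the nascent gradient and disguise faster splicing, though this is unlikely in long mammalian introns.

What should she do?

She should tile total RNA and fit both profiles: signal = initiation × (remaining intron length/elongation speed + splicing time + f × position/lariat degradation speed). The retained fraction f is fitted for chromatin and equals 1 for total RNA.

What would a dim/control total ratio rising toward the 3' end mean?

She must check the calibrated control first. A declining profile means degradation outpaces elongation, indicating slower splicing. A climbing profile suggests faster splicing.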